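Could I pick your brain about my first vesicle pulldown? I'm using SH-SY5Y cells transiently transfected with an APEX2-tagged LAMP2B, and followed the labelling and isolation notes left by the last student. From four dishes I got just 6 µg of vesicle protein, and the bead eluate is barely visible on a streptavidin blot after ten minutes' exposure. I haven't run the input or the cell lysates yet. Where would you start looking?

I'd start by blotting the cell lysate and vesicle input, because my best bet is too little APEX2 in too little material. Six micrograms is a believable yield from four dishes, but SH-SY5Y cells often transfect poorly, so only a small fraction of those vesicles may carry your fusion.

Run 20 µg of lysate, 1 to 2 µg of input if any remains, and the unbound fraction if you kept it. Probe with streptavidin and for the construct's tag, alongside untransfected lysate. Block with BSA, since milk contains biotin and could itself explain the faint blot.

Check the order in your notes too. Adding reagents to the dish and then isolating vesicles from that medium can label the cells well but leave the vesicles blank, possibly because they're so dilute. If that's what you did, collect and clear the medium first, concentrate it tenfold, polymer-precipitate and label the intact pellet without dislodging it. This doesn't apply if you're deliberately labelling cells and following later secretion.

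If the fusion is weak in cells, check transfection with GFP, then try nucleofection or make a lentiviral stable line. If it's in cells but not vesicles, check which end is tagged. LAMP2B largely goes to lysosomes, N-terminal additions can be clipped, and C-terminal ones can disrupt sorting. A CD63 fusion is a useful fallback.

If the fusion is present but you see only endogenous biotinylated bands near 75 and 130 kDa in whichever sample you labelled, suspect the reaction. For cells or a vesicle pellet, use 500 µM biotin-phenol for 30 minutes at 37 °C, then freshly diluted 1 mM peroxide for one minute. Quench with fresh 10 mM ascorbate, 5 mM Trolox and 10 mM azide.

A good smear in the vesicle input puts the problem at the beads. Signal in the unbound fraction suggests competition from free biotin-phenol, so add a wash or desalting step. If it has vanished from both unbound and eluate, it's probably still attached, so heat the beads at 95 °C for ten minutes in SDS sample buffer with 2 mM biotin and 20 mM DTT.

Once you see a vesicle smear, scale up to ten to twelve 15 cm dishes, aiming for 20 to 50 µg of vesicle protein with about 20 µL of beads. Include a no-peroxide control and save 10% of each fraction, so you can trace any loss.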